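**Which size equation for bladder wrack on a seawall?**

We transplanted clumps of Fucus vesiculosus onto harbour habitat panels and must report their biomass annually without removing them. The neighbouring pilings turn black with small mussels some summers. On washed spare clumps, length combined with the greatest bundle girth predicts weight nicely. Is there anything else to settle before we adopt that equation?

**Best answer:** Those blackened pilings mean mussels could colonise your clumps too. Their shells would enlarge the bundle, and unpicking their threads would rip your transplants. Washed spares reveal neither problem. Instead, record length (L) and girth around the stipes 2–3 cm above the holdfast (c), then calibrate ln(weight) = a + b ln(L × c) on spares. Expect more scatter in exchange for a reading you can take in fouled years. This advice comes from limited experience with Ascophyllum, so confirm that your readings repeat and predict better than length alone.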